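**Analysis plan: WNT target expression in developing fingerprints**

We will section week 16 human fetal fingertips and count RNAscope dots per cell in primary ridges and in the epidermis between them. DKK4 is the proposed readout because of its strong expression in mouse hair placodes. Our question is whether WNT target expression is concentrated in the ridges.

**Expected result.** Uncultured week 16 fingerprint ridges are blank for DKK4 in situ. Human hair placodes are too, while expressing other WNT targets, so DKK4 counts cannot establish that the pathway is inactive. Endpoint RT-PCR will not serve as a screen because its bands do not predict staining.

**Primary analysis.** We will outline ridges by morphology in promptly fixed, uncultured tissue and co-stain for EDAR and DKK4. Adjacent sections will receive a negative control probe and a probe for another WNT target, AXIN2.

**Probe validation.** Pieces from each specimen will spend about 20 hours on filters at 37°C in DMEM with 5% fetal bovine serum, receiving vehicle or WNT3A (250 ng/mL) with RSPO2 (500 ng/mL). These conditions work in week 12 scalp, so we will confirm induction in fingertip skin. All explants will be excluded from native estimates, since even unstimulated scalp stains weakly after culture.

**Reporting.** Given stained stimulated explants and blank native ridges, we will describe DKK4 as below in situ detection there and base the regional comparison on AXIN2.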